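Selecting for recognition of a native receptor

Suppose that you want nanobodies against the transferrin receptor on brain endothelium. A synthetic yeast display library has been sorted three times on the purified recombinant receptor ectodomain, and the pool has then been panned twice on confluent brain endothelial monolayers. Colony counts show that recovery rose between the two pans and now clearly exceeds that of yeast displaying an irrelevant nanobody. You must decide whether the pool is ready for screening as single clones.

The pool is ready, and its history explains why. Rising recovery becomes ambiguous when a library has been raised or sorted against tissue-derived membranes. Such preparations can carry extracellular matrix, and the clones that recognize it go on to bind the matrix deposited by a monolayer. They outperform an irrelevant control just as cell-surface binders do. A library of that kind needs subtraction on the target cells' decellularized matrix in every round.

This library, however, is synthetic and was sorted on one purified protein. No tissue preparation enriched it for matrix binders, so the ordinary reading holds: the pool probably contains clones that recognize the receptor on cells. There is no reason to spend a week preparing matrix plates.

Plate the output, pick colonies, and sequence them to identify unique clones. Test each on monolayers beside the irrelevant control, calculating recovery as yeast recovered divided by yeast applied. Then express the best as soluble nanobodies, and confirm that they stain live cells and that staining falls when the receptor is knocked down.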